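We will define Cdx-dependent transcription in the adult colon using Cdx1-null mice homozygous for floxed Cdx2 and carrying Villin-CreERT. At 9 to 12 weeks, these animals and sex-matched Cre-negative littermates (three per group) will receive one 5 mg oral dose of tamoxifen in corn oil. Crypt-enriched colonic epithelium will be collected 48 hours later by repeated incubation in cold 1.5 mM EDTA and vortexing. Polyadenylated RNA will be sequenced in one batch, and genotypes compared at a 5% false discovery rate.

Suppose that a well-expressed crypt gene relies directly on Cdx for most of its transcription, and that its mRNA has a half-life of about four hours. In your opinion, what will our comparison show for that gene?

The 48-hour interval stands out, because Cdx2 must be deleted, its protein lost and the target mRNA degraded before collection. Could residual Cdx2 hide this gene? That would require most crypt cells to retain near-normal activity well into the second day. However, 5 mg of tamoxifen should drive widespread recombination within roughly a day, and turnover and division then deplete the protein. Even 12 hours of lost transcription spans three mRNA half-lives, removing nearly 90% of the Cdx-dependent transcript. A minority of undeleted cells would only soften the fall.

The gene should be clearly downregulated, probably severalfold, against the Cdx2-expressing littermates. Being well expressed, it should pass the 5% threshold with three mice per group.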